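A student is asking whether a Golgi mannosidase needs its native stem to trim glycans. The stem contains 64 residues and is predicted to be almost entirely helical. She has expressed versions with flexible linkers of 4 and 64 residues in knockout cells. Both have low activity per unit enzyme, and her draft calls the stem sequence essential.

Question 1: Does the 64-residue linker control for length?

It does not. Flexible residues can extend about 3.5 Å each, against 1.5 Å in a helix, so one construct may be too short and the other too long.

Question 2: What should she build next?

She should add a linker of about 35 residues, then neighboring lengths if needed, since roughly half is only a starting guess.

Question 3: Which construct decides the matter?

The most active one does. A single full rescue overturns "essential" under her conditions, despite both failures.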